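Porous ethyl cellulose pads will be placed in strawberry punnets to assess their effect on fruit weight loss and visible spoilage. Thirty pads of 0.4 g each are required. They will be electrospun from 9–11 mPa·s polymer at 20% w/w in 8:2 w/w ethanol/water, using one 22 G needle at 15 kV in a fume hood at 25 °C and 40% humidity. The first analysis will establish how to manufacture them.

We will compare dried mass and micrographs after ten-minute runs at 1, 30 and 150 mL/h, spinning downward over 20 cm. Poor jetting at 10–30 mL/h will not end the screen, because this formulation becomes steady at 150 in short runs. Output then exceeds that of conventional 1 mL/h feeding more than a hundredfold, and the fibers are porous, although thicker and somewhat weaker.

Wet or fused pads will prompt a recipe check, then 100 mL/h, then slow feeding. Continuous jetting with separate, unbeaded fibers and approximately 80% recovery will qualify 150 mL/h for a longer trial.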